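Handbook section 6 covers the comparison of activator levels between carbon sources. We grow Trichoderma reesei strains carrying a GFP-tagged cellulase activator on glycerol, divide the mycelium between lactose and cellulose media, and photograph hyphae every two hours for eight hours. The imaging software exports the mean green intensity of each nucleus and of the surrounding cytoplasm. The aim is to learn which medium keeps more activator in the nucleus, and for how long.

1. Freeze biomass from each flask whenever you image it. Brightness alone cannot rank the media, because GFP can survive destruction of the activator and apparently remain in the nucleus, leaving the cytoplasm dark.
2. Prepare cold extracts with protease inhibitors, and process a stable fusion in parallel to help expose breakdown in the tube.
3. Blot about 20 µg per lane with anti-GFP. Never trim off the 27 kDa region, because free GFP runs there.
4. Run untagged extract and a little GFP-only extract so that you can assign the bands.
5. Using unsaturated exposures, record the loading-normalized full-length signal and its share of all GFP-specific signal. A consistently high share justifies using fluorescence. Otherwise, rank the media by the full-length band.
6. Blot isolated nuclei before quoting nuclear amounts, since whole-cell extracts do not show location.
7. Check every fusion in both media, because the size of the error is not known in advance. Label images without a blot as "nuclear GFP fluorescence, intact activator undetermined and possibly declining."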